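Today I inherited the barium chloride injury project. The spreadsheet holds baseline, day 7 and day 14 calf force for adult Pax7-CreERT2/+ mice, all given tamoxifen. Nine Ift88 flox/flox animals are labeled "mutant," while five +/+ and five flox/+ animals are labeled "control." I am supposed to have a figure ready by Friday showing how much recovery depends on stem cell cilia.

I need to relabel those five flox/+ mice first. Deleting one Ift88 copy can already leave muscle stem cells with fewer cilia and weaken regeneration, so averaging them into the controls would understate the mutant deficit. They make up half that column. If they fall halfway toward the mutants, I would lose a quarter of the effect. Their actual position is uncertain because the evidence is limited, so I will plot all three genotypes separately and calculate the main difference against the +/+ mice alone.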